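Have you ever wondered why rare things turn up so often in screens? Malaria researchers who label every gene that resists disruption as essential find too many. The procedure occasionally fails for technical reasons, and a large set of dispensable genes gives it many opportunities to do so.

In hybrid yeast, a few adjacent markers can suggest that one parent's sequence has vanished, yet the spores show that it is still there. Genotyping mistakes are probably responsible. Both counts swell with ordinary cases that were misclassified, which brings me to your proposal.

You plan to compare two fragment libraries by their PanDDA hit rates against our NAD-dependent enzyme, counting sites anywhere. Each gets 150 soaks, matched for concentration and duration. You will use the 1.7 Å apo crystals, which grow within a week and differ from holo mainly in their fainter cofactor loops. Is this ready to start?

Your score counts exceptions without asking how many arise from nothing, and such scores can consist largely of error. A crystal whose loops happen to lie oddly is your stubborn gene or miscalled marker. Both libraries would look too productive, and a real difference could disappear beneath the shared background.

Please don't let the resolution reassure you. Without NAD, those loops can vary enough to drown the analysis in false events, and your comparison has no need of that pocket. Grow new crystals with saturating NAD, about 5 mM, and make sure it stays bound through a mock soak. Then process some 40 solvent-only crystals, and start both libraries if the loops stay quiet.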